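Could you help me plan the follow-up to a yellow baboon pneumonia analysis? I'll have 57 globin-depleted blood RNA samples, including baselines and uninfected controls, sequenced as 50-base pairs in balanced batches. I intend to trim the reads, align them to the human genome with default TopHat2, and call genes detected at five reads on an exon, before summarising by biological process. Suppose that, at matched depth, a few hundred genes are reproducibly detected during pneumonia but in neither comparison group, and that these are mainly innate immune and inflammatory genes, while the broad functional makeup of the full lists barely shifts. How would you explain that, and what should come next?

The first quantity to estimate is how many baboon reads survive alignment to the human genome. Default TopHat2 allows two mismatches per read. At roughly 2% divergence in conserved coding sequence, a 50-base read averages one mismatch and about 90% pass. At roughly 6%, plausible for untranslated regions and rapidly evolving genes, it averages three and only about 40% pass. The software can therefore under-represent some functional classes, including fast-evolving immune genes.

However, a given gene has essentially the same mismatches in sick and healthy animals. To create this pattern, its mapping efficiency would have to rise specifically during pneumonia, across hundreds of genes and despite balanced batches and matched depth. That is implausible. Mapping losses will hide some responsive genes and affect the absolute makeup of the lists, but they should not manufacture an inflammatory signature.

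The detection rule matters in a different way, because it saturates. At an assumed 20 million mapped pairs, five reads is only about 0.25 per million. A gene rising from one read to twenty becomes newly detected, while one rising from 500 to 50,000 changes nothing. Blood will probably yield roughly 10,000 to 15,000 detected genes, so a few hundred additions make up only 2 to 3% of the list. Broad functional proportions should barely move, even during a strong response.

The likeliest explanation is a real innate immune response lifting scarce transcripts over the threshold, against a largely shared set of blood genes. It probably combines induction within cells with more circulating neutrophils, including immature forms. The next step is count-based differential expression, modelling each animal's change from baseline against the controls and testing pathway enrichment against the expressed genes. Realigning to a baboon genome will recover divergent genes, while differential blood counts or sorted cells will help separate cell composition from induction. Leading candidates can then be confirmed by qPCR with baboon-matched primers and by plasma protein assays.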